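Dear colleague,

Read "unfed tadpoles" quickly and you'll credit all their growth to yolk. Yet larvae in seemingly clean water can fill their guts, possibly with microbes or debris, which may add to their weight.

"Untreated cells" can deceive too. Human platelet lysate in the medium can switch on interferon signalling in glioblastoma cells before any compound arrives, probably making compounds look weaker. Both labels record what the experimenter withheld and miss what arrived anyway.

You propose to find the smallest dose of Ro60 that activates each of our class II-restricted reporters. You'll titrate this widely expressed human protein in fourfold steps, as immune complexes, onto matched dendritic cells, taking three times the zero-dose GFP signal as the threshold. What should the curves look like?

"Zero dose" is another such label. Where the tadpoles have their water and the tumour cells their medium, dendritic cells have their own Ro60, and may already present some of its epitopes. An affected reporter's curve would start high and climb little. It might never triple, so you could rank a sensitive, autoreactive TCR last. We can't predict which, if any, will do this.

Changing the medium won't remove a source inside the cell. Instead, include HLA-blocking antibody and its isotype, each at 10 µg/mL, at zero dose as well as with antigen. Titrate on the same donor's monocytes or blood mononuclear cells too. If the dendritic baseline is high and blockable, keep that reporter, and compare dose thresholds on the quieter presenter.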